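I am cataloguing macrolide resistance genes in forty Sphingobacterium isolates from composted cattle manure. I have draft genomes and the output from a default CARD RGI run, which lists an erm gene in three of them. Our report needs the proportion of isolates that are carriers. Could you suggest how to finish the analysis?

Treat three as provisional. RGI's score cutoffs can reject complete, nearly identical genes, leaving carriers hidden in its unreported Loose category.

Reprocess all forty with `--include_loose`. Judge every erm hit, including your original three, on sequence similarity: start at 80% identity or better and 80–120% of reference length, with most of the reference aligned. These limits are untested, so review near misses. Search every genome with ResFinder too, accepting inexact matches. Calculate your proportion from intact genes that both support, resolving conflicts by alignment. Label the remainder "not detected", citing versions and thresholds.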